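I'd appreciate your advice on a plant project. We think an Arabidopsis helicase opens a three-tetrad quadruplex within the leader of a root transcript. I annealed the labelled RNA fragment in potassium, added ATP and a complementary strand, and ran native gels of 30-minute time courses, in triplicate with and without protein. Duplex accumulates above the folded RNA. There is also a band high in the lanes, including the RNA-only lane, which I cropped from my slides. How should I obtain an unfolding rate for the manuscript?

The high band appears in your RNA-only lane, so it cannot be an enzyme complex. It may be an intermolecular quadruplex, which yields the same duplex as the intramolecular fold you care about. Your helicase could be making all its product from that material. Subtracting the no-protein control would not correct this, and leaving the band out of the denominator would inflate the estimate further.

1. Assign the bands by running folded RNA, a duplex marker and RNA annealed in lithium. Usually the intramolecular form (M) is fastest, duplex (D) is next, and the intermolecular form (H) is slowest. Lithium should reduce H.
2. Measure every lane on the uncropped images, including time zero and controls. Set T = M + D + H, adding any other RNA bands, and calculate m = M/T, d = D/T and h = H/T.
3. Graph all three fractions over time, with and without protein.
4. Calculate U(t) = 1 − m(t)/m(0), which is the measurement that answers your question. Do the same for h.
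5. Test across replicates whether m declines, and whether it declines more with helicase. If it stays flat, write that intramolecular unfolding was not detectable, however strong the duplex becomes. Then confirm that your protein works on a less stable, two-tetrad quadruplex.
6. Fit each falling fraction to f(t) = c + A·exp(−kt). Give k as that species' apparent rate, together with its starting abundance.
7. Compare the size and rate of the duplex gain with each separate loss. The fractions balance automatically, so the useful information is which species supplies the gain.

Evidence that helicases spare the intramolecular form is limited, and your plant enzyme may well open it. Your m curve will tell you. State in the manuscript that the assay misses RNA that refolds before capture, and that any exchange between folded forms makes these losses net changes.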